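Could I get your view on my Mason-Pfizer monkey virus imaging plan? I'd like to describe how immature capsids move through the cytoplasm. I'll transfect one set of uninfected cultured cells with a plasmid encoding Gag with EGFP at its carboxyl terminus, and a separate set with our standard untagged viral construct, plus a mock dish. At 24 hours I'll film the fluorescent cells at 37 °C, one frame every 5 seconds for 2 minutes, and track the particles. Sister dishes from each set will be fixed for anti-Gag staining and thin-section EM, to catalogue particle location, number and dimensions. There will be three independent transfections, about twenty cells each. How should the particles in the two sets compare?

Untagged M-PMV Gag assembles in the cytoplasm into spherical immature capsids, roughly 80–100 nm across, often near the centrosome. In your fluorescent set, though, every Gag carries 27 kDa of EGFP, and those uninfected cells supply no untagged Gag to dilute it. The carboxyl terminus points into the crowded interior, so that much extra protein will probably disturb shell formation. You could still track bright puncta, but they needn't be capsids.

So I expect the sets to differ by EM, with regular spheres from the untagged construct and mostly malformed or incomplete assemblies from the fusion. Cotransfect with excess untagged construct, and confirm normal shells before tracking.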